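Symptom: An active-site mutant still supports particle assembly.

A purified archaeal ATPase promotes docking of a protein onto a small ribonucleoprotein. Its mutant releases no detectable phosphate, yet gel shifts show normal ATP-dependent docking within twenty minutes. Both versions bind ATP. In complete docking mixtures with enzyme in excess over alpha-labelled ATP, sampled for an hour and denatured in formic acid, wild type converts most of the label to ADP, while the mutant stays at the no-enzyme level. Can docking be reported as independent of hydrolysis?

A phosphate-release signal builds up as an enzyme repeatedly binds ATP, splits it and lets the products go. Docking may need only one event per particle. A mutant that splits one ATP and keeps the products can therefore look dead and still use catalysis to drive assembly. That possibility matters when the only evidence of inactivity comes from turnover or autophosphorylation assays.

Here, the labelled ATP experiment excludes it. Enzyme was in excess, so one round would have been visible. Acid would have freed any retained ADP, and the alpha label would have revealed it. The particles were present, and sampling outlasted docking. This mutant lacks detectable single-turnover activity, so the usual reading of the rescue is right.

Finish the analysis in the ordinary way:

1. For each lane, subtract background and calculate docked/(docked + undocked) particle.

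2. Subtract the matching value without nucleotide to obtain the ATP-dependent gain for each protein.

3. Compare mutant and wild type at equal concentrations across independent preparations. Use time points before the plateau if you intend to say that their rates are similar.

4. Present the binding data and the ADP time course beside the gel shifts, and state the detection limit for ADP.

5. Report that docking requires ATP but does not require its hydrolysis by this enzyme, consistent with a trigger based on nucleotide binding.

There is no need to seek trapped products by structural work before drawing this conclusion. Keep the claim to docking, since that is the step the gel shifts measured. The ATPase may still use hydrolysis afterwards, for example to leave the particle and act on another.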